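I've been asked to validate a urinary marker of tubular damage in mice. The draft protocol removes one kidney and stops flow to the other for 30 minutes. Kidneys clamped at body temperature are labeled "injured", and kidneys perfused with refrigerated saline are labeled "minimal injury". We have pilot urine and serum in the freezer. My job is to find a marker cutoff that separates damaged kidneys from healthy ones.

I can't fit a cutoff until I trust those labels. In male rats, warm clamping this brief is mild, and a cold saline flush can make the damage worse and slower to clear. If mice behave similarly, a good marker would appear to fail because my "minimal injury" animals are injured.

The rat evidence is limited, other labs report mixed findings, and mice may tolerate clamping differently. I need to check it here.

I'll use shams as the healthy reference. For gentler flushing I'll use HTK preservation solution at 4 °C, without presuming it beats no flush. Fluid comes first: in rats, saline is about as damaging at 4 as at 15 °C, while HTK does better, particularly when colder.

I'll keep the saline and clamp groups and add vessel repair without perfusion, all with equal ischemia. I'll assay the frozen serum now, then collect creatinine and urea at baseline and days 1, 3 and 5. Blinded necrosis scores, especially from days 3–5, will define injury for the cutoff.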